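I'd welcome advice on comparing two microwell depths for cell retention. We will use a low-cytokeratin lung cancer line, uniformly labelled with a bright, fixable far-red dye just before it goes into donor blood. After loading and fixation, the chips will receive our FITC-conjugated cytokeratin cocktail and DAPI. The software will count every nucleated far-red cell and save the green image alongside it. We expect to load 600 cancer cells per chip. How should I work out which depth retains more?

A stain can cause an undercount only if a cell has to pass that stain to be counted. Cytokeratin is often such a requirement, and for low-cytokeratin lung cancer lines in blood on microwell chips it is a costly one. Directly labelled cocktails overlook about nine cells out of ten, whereas unlabelled primaries followed by a fluorescent secondary reveal about half to three-quarters.

Your software counts the far-red dye that you put into the cells beforehand. A retained cell enters the total even if its green image is blank, so changing the cytokeratin stain would add nothing to this comparison.

Run the experiment as designed. Divide one spiked preparation among several chips of each depth, alternate their processing order, and keep the loading volume, settling time and washes the same. For each chip, divide the number of nucleated far-red cells by the number loaded. Compare the mean fractions with their confidence intervals, treating each chip as a replicate, and take the depth that retains more.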